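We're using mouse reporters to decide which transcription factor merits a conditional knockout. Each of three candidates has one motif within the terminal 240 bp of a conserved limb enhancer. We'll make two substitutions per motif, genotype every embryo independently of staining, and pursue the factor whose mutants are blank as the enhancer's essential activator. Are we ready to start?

Blank embryos might ordinarily just lack the transgene, but your genotyping covers that. The weaker link is ranking components by how badly things fail when each is tampered with. In an interdependent system, that may measure how disruptive the damaged component is, more than how much the normal one supplies.

You could spend a year breeding mice for a factor whose input the enhancer can spare. Independent substitutions can extinguish a limb reporter that remains active without the region, perhaps because a disturbed complex blocks the rest, although a region that a reporter can spare may still be needed at the native locus.

Check yours by adding nested truncations past the motifs, preferably two endpoints for the favourite. Loss with both approaches supports activating input. If a truncation still stains, test a 50–80-bp inversion around that motif with and without its substitution. Two active constructs would suggest disruption. But don't drop the candidate yet, especially if inversion fails to rescue. Mutate nearby sites alone and with the substitution, since increased or restored staining would suggest that the truncation hid your activator by removing a repressor too.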